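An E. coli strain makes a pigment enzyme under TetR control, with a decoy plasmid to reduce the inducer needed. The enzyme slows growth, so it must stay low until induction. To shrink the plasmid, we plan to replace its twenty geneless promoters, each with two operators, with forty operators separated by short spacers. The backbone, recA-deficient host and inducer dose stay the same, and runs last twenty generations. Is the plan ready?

Model answer. Repeats raise the fear of recombination, but most such arrays last far longer than twenty generations in a recA-deficient host.

The weaker assumption is that forty sites will do the same job after their surroundings have changed. A count says how many molecules could bind, whereas a decoy works through how many actually do. Where other machinery uses the same stretch of DNA, a site may spend less time occupied, and removing that activity can make it a better trap.

Here the other machinery is RNA polymerase, which can initiate at a promoter even when no gene follows. It may disturb TetR binding, although this is unproven and spacing could also matter. Whatever the reason, the new plasmid will leave less TetR to guard the enzyme gene. Enzyme would appear before induction, and any slower growth might be blamed on the medium.

The plan is therefore not ready, because bare operators sequester TetR more effectively than the same number inside promoters. Expect more leak, lower fold induction and a response at lower inducer concentrations. No conversion factor is established, so build a series, perhaps of 10, 20 and 40 bare operators, with varied 10–30 bp spacers and a downstream terminator. Titrate each beside the old decoy and the empty backbone, including zero inducer and doses well below the present one. Adopt the shortest array that gives the required saving in inducer with tolerable uninduced expression.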